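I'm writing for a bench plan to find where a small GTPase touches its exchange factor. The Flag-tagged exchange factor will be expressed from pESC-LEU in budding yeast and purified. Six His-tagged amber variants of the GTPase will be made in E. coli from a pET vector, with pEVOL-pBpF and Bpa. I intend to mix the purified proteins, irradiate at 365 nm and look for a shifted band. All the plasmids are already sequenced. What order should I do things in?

Use the plasmids you have and begin with the protein preparations. There is a vector problem when amber constructs are expressed from pESC-LEU in yeast: the leucine tRNA gene next to LEU2 greatly reduces Bpa incorporation, according to practical experience rather than a documented comparison. Your Bpa, however, goes into the GTPase in E. coli, in cells that never contain pESC-LEU. The yeast make only an ordinary protein. Whether that problem works through the tRNA itself, LEU2 expression or copy number, it cannot reach your incorporation step.

1. Grow the yeast in raffinose medium lacking leucine and induce with galactose. Purify the exchange factor on anti-Flag resin and elute it with Flag peptide.
2. Transform an E. coli expression strain such as BL21(DE3) with pEVOL-pBpF and each GTPase plasmid, selecting for both.
3. Grow to mid-log phase, add Bpa to 1 mM, and induce with arabinose and IPTG. Prepare the wild-type GTPase in parallel.
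4. Purify the variants on nickel resin, then use gel filtration to isolate the full-length, monomeric protein in your binding buffer.
5. Mix each variant with the exchange factor at low micromolar concentrations. Leave out excess guanine nucleotide, because exchange factors generally bind the nucleotide-free GTPase most tightly, and allow the complex to form.
6. Divide each mixture in two. Irradiate one portion on ice at 365 nm, starting with 15 minutes, and keep the other dark. Treat the wild-type mixture and each variant alone in the same way.
7. Run the samples on SDS-PAGE and probe for His and Flag. Score a contact where a band near the combined mass carries both tags and requires light, Bpa and the exchange factor.

Start the yeast culture with your existing pESC-LEU construct, and express the six GTPase variants while it grows.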